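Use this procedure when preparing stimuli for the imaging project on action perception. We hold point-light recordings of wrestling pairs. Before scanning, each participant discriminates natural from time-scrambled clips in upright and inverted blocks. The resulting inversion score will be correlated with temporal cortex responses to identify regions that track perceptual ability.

1. Show three limbs per figure, and draw three offsets within ±kS/2, for scrambling strength k and duration S of about 1.5 seconds.
2. Shuffle these same offsets among each limb's three joints. Moving limbs whole leaves almost no inversion cost, so the scans would be correlated largely with noise.
3. Score participants by their inverted 75 percent threshold for k divided by their upright one, which should average about two.
4. Confirm that cost before scanning, because support is limited to fighting pairs drawn with short-lived dots.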